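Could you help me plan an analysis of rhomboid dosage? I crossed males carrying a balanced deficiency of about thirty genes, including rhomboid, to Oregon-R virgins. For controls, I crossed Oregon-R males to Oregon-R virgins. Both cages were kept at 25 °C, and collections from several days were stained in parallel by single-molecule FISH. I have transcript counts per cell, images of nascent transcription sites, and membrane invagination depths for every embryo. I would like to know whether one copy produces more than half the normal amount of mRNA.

Compare your one-copy embryos directly with the Oregon-R controls at the same stage. The crosses you have already support that estimate.

Deficiency experiments can mislead when the mothers carry the deletion. Losing a copy of many genes can change their eggs, which may raise zygotic expression and exaggerate compensation. Your deficiency came through the sperm, and Oregon-R females laid the eggs in both cages, so that difference is absent. You can proceed with the images in hand.

1. Assign copy number. Only about half the offspring of the deficiency males inherit the deletion, so score transcription sites across many expressing nuclei in each embryo. A single nucleus can mislead because transcription comes in bursts. Set aside the siblings that inherited the balancer.

2. Match stages. Choose one window of membrane invagination and apply it to both groups before looking at their transcript counts.

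3. Reduce each embryo to one value. Use the same spot detection rules and the same part of the lateral stripe throughout, then average the counts per cell.

4. Calculate R, the mean of the one-copy embryos divided by the mean of the controls. Check that the collection days give similar answers before pooling them.

5. Convert R to the fraction of lost expression recovered, 2R − 1. A ratio of 0.5 means no compensation, and a ratio of 1 means full compensation.

6. Bootstrap whole embryos within each genotype and collection day, recalculating both quantities each time. Take the 2.5th and 97.5th percentiles as your 95% interval.

If the interval for R lies above 0.5 and below 1, report partial compensation. If it is narrow and includes 0.5, report little or none, and if it is narrow and includes 1, report that compensation is about complete. If it is too wide to separate these possibilities, image more embryos from the same crosses.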